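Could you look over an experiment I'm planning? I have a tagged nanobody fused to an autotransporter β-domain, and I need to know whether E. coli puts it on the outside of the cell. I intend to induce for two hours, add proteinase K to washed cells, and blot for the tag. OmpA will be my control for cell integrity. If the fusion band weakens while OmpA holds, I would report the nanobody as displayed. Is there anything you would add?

Add a SurA blot, because a steady OmpA band can hide considerable loss of periplasmic protein. In MC1061 making nanobody fusions to Hbp or IgA protease β-domains, proteinase K (100 µg/ml, 30 minutes, 37 °C) spares nearly all the OmpA yet removes almost half the SurA. The IgA protease fusion drops about as far as SurA and gives no surface stain. Your strain and construct may have a different background, so measure your own.

Divide each induced culture in two, digest one portion, and mock-treat the other. Stop with PMSF, load equal cell equivalents, and probe those same samples for the tag, OmpA and SurA. For each protein, calculate loss as 1 − (digested signal ÷ mock signal). Then stain unpermeabilized cells with your tag antibody.

Should SurA fall substantially, digest uninduced cells alongside before blaming the construct, since handling or digestion might be responsible. Lower induction or a milder digest is worth trying first, though neither is a proven cure.

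Report display only if the fusion's loss clearly outstrips SurA's and the cells stain.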